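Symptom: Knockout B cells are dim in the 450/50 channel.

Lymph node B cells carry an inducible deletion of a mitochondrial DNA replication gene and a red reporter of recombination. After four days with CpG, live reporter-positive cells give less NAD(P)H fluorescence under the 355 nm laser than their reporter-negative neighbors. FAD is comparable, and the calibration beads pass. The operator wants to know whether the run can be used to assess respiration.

Likely cause: Activation builds up NAD(P)H in normal B cells, whereas cells with a sustained mitochondrial DNA defect can remain close to their resting level. With FAD preserved, FAD/(NAD(P)H+FAD) ends up higher even though respiration is lower. The familiar NADH buildup describes acute inhibition, so its absence is no reason to reject this run or to conclude that the knockout respires well.

Action:

1. Rule out reporter or antibody interference in both channels.

2. Run unstimulated cells of each genotype, gating matching subsets. The shortfall may be nearly as large as the entire resting-to-activated increase.

3. Preincubate parallel tubes for 45–60 minutes with and without glucose, which can change the separation. Avoid temperature drift.

4. Read each tube before oligomycin (titrate around 10 µM) and afterward until stable. An NAD(P)H rise in reporter-negative cells, with little change in their high-ratio neighbors, points to defective respiration.

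Limits: Experience differs among laboratories, so confirm the defect in your system with an oxygen consumption assay. Dimness alone cannot distinguish a smaller NAD(P)H pool from a more oxidized one.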